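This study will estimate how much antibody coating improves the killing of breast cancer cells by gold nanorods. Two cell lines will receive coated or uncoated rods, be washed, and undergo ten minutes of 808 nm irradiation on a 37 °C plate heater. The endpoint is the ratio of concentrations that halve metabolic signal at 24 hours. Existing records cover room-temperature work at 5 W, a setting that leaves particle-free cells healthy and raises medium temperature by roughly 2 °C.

Power will be re-established before any concentration curve is collected. We expect 5 W alone to damage warmed cells, which would depress both curves and could conceal the coating's benefit. A thermal dose calculated for 39 °C will not count as evidence of safety, because bulk readings may understate heating at the cell layer.

We will plan for a three- to fivefold drop in tolerated power. This estimate has narrow support and serves only to position the search.

Particle-free cells of each line will receive 0, 0.5, 1, 1.5, 2 and 2.5 W with the final plate, volume, heater and duration. Viability at 24 hours will equal (irradiated signal − blank) / (unirradiated signal − blank), using controls heated equally long. Cell counts and death staining will accompany it. We will select a power below the more sensitive line's first decline, requiring at least 90% viability across three experiments.

Potency curves will then use that power and concentrations that are harmless without light. The ratio will be reported only if concurrent laser-only wells still meet the 90% criterion.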